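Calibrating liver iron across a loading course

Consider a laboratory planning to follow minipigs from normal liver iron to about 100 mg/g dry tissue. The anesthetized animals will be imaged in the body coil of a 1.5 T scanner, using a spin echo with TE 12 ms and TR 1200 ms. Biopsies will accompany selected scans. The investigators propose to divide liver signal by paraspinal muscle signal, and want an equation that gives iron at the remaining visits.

Dividing by muscle cancels the arbitrary scaling that the two tissues share, but there are conditions in which it costs precision. In minipigs on at least one 1.5 T instrument, the ratio follows biopsy iron less closely than liver signal alone when TE is 12 ms, TR is 300–1000 ms and iron does not exceed 34 mg/g. On a stable setup in that window, one would regress ln(iron) on mean liver signal.

This laboratory's TR is 1200 ms. At that setting the ratio fits slightly better, both below 34 mg/g and above it. The protocol also reaches about 115 mg/g, chiefly because the echo is short, so it covers the planned course. The usual procedure applies.

1. Keep the same TE and TR at every visit, since the calibration belongs to those timings.
2. Choose one slice that shows both liver and paraspinal muscle.
3. Place a 10 × 10 mm region in a homogeneous part of each tissue, avoiding vessels and artifacts.
4. Calculate Q = mean liver signal / mean muscle signal.
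5. Pair each biopsy concentration, in mg/g dry tissue, with Q from the same visit. Make sure the pairs span the whole loading range.
6. Fit ln(iron) = a + bQ by least squares, and inspect the residuals across the range.
7. Estimate prediction error by removing all of one animal's data, refitting, and predicting its biopsies. Repeat for each animal.
8. Convert scans without biopsies using iron = exp(a + bQ).

An individual estimate can still differ from biopsy by roughly 30%, so a small change in one pig deserves less weight than a sustained trend. That precision is adequate for following a many-fold rise in iron. The laboratory should go ahead with the liver/muscle ratio from the first visit to the last.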